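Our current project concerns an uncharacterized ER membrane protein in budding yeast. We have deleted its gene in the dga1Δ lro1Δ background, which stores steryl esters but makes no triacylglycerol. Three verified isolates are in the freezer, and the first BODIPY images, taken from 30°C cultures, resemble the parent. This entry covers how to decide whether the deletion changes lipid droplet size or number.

1. Preculture the parent, the mutant and a matched sei1Δ control overnight, in biological triplicate. The seipin deletion shows whether a defect is detectable.
2. Dilute to OD600 0.1 in inositol-free synthetic medium with 2% glucose. **Grow at 37°C and 200 rpm for 24 hours.** This step matters most. At 30°C, droplets are so scarce and small that even seipin loss looks mild. Warming raises steryl ester content and droplet number, exposing that defect.
3. Keep a parallel 30°C set, and check viability and arrival at stationary phase, because heat sensitivity confounds the comparison.
4. Stain with 1 µg/mL BODIPY 493/503 and take whole-cell confocal stacks. Size about 1,500 droplets per genotype, and count droplets in at least 100 cells, including empty ones to avoid inflating the count.
5. Compare complete size distributions, since tiny and giant droplets can cancel in an average.
6. Record a negative only if warming adds droplets to the parent and sei1Δ is plainly abnormal. Interpret cautiously, since heat also alters membrane lipids and the benefit is established only for seipin complex mutants.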